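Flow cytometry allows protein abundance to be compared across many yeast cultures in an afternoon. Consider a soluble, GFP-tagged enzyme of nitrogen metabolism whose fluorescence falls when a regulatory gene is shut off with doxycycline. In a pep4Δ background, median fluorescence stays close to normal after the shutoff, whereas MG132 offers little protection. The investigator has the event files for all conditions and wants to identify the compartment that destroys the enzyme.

A conventional cytometer sums fluorescence over the whole cell, so it cannot show where the protected enzyme sits. Deleting PEP4 can preserve a protein in the cytoplasm, perhaps by altering the nutrient signals that mark it for destruction. That explanation is untested, and three further measurements are needed.

First, image both backgrounds, with and without doxycycline, using CMAC to stain vacuoles. Measure vacuolar and cytoplasmic GFP separately. A direct substrate should collect inside pep4Δ vacuoles after shutoff.

Second, look for delivery in cells retaining Pep4. GFP resists vacuolar proteases, leaving luminal fluorescence and a band near 27 kDa. On a blot, free GFP / (free GFP + full-length fusion) should rise after shutoff and fall without Pep4.

Third, compare gel mobility with and without phosphatase treatment. Reduced phosphorylation in pep4Δ suggests an effect upstream of degradation.

Also inspect histograms from independent cultures, since medians can hide unrescued cells. Assign degradation to the vacuole only if rescue comes with vacuolar accumulation and Pep4-dependent GFP release. Cytoplasmic rescue leaves the site unresolved.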